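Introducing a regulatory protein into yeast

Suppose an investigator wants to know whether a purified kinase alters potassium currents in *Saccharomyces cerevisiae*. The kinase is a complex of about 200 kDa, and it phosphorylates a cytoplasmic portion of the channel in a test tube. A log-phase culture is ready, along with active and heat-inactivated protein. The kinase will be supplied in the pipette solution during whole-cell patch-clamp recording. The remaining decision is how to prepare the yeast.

Wall removal is needless work when the peptide reagent Xfect carries protein into this yeast, since intact cells take up even very large cargo about as well as spheroplasts do. Here, however, protein enters through a glass pipette that must seal against bare plasma membrane, so the conventional preparation is correct.

Digest the wall with Zymolyase in osmotically supported buffer, and wash gently. Select a clean protoplast, form a gigaohm seal, and rupture the patch. Allow the kinase to diffuse inward, then compare currents with those from cells receiving the inactivated protein.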